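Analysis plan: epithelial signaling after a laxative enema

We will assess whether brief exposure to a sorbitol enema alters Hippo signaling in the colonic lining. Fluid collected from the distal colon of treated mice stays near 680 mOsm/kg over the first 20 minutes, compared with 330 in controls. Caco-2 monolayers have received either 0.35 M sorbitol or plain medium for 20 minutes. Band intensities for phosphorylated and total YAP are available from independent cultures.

Compare phosphorylated-to-total YAP ratios between the existing groups as usual, expecting an increase. Customary doses mislead when the tissue's rise is only about 100 mOsm/kg, as during regeneration after DSS. The matching 0.1 M sorbitol lowers phosphorylation and induces target genes through OXSR1, apparently independently of NLK, while 0.2 M or more raises phosphorylation. Here the rise is 350 mOsm/kg, so 0.35 M fits the exposure. Because findings vary between laboratories, confirm the direction in Caco-2 with a short dose series.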